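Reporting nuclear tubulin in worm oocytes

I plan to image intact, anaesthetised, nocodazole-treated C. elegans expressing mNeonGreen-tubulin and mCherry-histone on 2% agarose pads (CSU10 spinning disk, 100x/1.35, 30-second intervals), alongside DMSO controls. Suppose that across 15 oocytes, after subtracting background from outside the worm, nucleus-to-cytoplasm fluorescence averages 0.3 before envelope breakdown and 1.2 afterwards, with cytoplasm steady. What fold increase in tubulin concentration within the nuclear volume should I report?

With cytoplasm steady, the arithmetic gives 1.2/0.3 = 4. That equals the concentration change only if the light measured over the nucleus comes from inside it.

Here, the nucleus starts as a dark compartment surrounded by bright cytoplasm in a worm tens of micrometres thick. A spinning disk admits some out-of-focus light through neighbouring pinholes, and scattering adds more. Background measured outside the worm removes the camera offset and pad fluorescence but leaves this haze. Because intact nuclei largely exclude tubulin, haze could account for much of your 0.3.

If haze contributes a roughly constant amount b, expressed as a fraction of measured cytoplasmic intensity, the true increase is (1.2 − b)/(0.3 − b). Illustrative values of 0.1, 0.2 and 0.25 give increases of 5.5-fold, 10-fold and 19-fold. The starting value is small enough that plausible amounts of haze change the answer severalfold, always making the measured increase too low. Averaging 15 oocytes does not remove this bias, and the DMSO controls cannot correct it because they contain haze too.

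To estimate b, image a similarly distributed green marker that is excluded from nuclei, such as a large fluorescent dextran, in oocytes lacking tagged tubulin, using the same depth and settings. Its apparent nucleus-to-cytoplasm ratio approximates your measurement floor. Point-scanning confocal imaging with a tight pinhole would provide a useful check. If the floor is close to 0.3, the starting concentration is indistinguishable from zero and only a lower limit on the increase can be given.

Report that the nucleus-to-cytoplasm fluorescence ratio rose fourfold, from 0.3 to 1.2. The increase in tubulin concentration is at least about fourfold and may be much larger, but these data do not determine its value.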